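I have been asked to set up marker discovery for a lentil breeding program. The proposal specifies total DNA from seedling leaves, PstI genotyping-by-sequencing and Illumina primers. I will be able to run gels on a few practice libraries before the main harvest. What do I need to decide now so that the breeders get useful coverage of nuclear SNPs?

If a strong band turns up near 90 bp, I'll be tempted to blame the adapters. But mitochondrial DNA is known to give that band in a common bean PstI protocol, and no adapter adjustment removes that template. Lentil needs its own check.

I'll build libraries from water, total DNA and DNA enriched for nuclei. The last comes from ground leaf suspended in buffered 0.5% Triton X-100 and pelleted at 200 g for 10 minutes. An equal amount of uncut, unligated total DNA goes alongside. Everything gets our original PCR, then a gel before sizing.

A clear water lane, plus a weaker band and intact smear after enrichment, would suggest organelle DNA. The same band from unligated DNA would then point to direct priming. Other band patterns send me to dimers, contamination or unsuccessful enrichment.

Can I promise that the bean remedy will work? I can't, as its reach into other species isn't established, so I'll inspect the treated libraries too.

Without a dominant short band, I keep our protocol. With organelles implicated, I enrich, use long primers to anneal and extend at 72°C, and collect 200 to 500 bp.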